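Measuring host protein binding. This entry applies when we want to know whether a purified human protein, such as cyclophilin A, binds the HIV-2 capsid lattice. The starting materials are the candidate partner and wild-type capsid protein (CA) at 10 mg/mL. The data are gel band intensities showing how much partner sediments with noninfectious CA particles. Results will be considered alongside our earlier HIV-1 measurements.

1. Build the lattice in 1 M glutamate, using the potassium or sodium salt and avoiding acetate. Assembly should start within minutes. NaCl generally yields no HIV-2 lattice, even at 3 M with inositol hexakisphosphate (IP6), so a true partner would stay in the supernatant and appear not to bind.

2. Keep every stock at pH 7.0 to present cones and tubes. Copying the acidic HIV-1 cone recipe would offer the partner mostly spheres.

3. Pipette 120 µL of 2.5 M potassium glutamate, 15 µL of 1 M potassium HEPES, 6 µL of 50 mM IP6 and 3 µL of water together. Only then add 156 µL of CA, giving 200 µM, because it can assemble on contact.

4. Warm to 37 °C for one hour, or several for slow samples. Verify progress at 350 nm against CA-free buffer. Reserve 0.7 M glutamate for comparing rapid rates.

5. Inspect the material before spinning, since aggregates mimic lattice in turbidity and pelleting. Adsorb 3.5 µL for 90 seconds, then wash and stain the grid with 2% uranyl acetate. Categorize at least 50 particles from scattered positions. Uneven deposition makes small differences untrustworthy.

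6. Tune the shape if necessary. CA nearer 500 µM, from a stronger stock, increases cones. Tubes dominate at pH 8, and withholding IP6 produces sheets and open tubes.

7. Incubate with the partner, keeping the buffer composition constant. Include a partner-only tube to reveal precipitation. High salt can weaken binding, so interpret negatives cautiously and match buffers before comparing with HIV-1.

8. Sediment at room temperature for ten minutes at 16,000 × g, and wash in complete assembly buffer. Quantify both proteins in total, supernatant and pellet, since binding is interpretable only if CA pelleted.

9. Confirm the salt preference with each construct. Findings are limited and inconsistent across laboratories, the cause is unknown, and interface mutants or other lentiviruses may behave differently.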